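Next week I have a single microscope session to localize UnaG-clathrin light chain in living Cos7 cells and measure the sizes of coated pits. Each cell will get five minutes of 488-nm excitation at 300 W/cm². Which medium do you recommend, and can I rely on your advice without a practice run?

Use pH 8 HEPES-buffered imaging DMEM with 2% w/v glucose, 560 µg/mL glucose oxidase, 400 µg/mL catalase and 300–1000 nM bilirubin. Aerated medium wastes photons, and prolonged light immobilizes unprotected cells.

You can rely on continued blinking, and Cos7 cells survive your dose for over three hours in this mixture. You can't bank on a particular brightness gain, since the roughly fivefold longer bright state applies to isolated UnaG. Normal pit behavior isn't guaranteed either.

Go ahead with the mixture, checking movement, shape and viability that day against unlit cells in both media.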